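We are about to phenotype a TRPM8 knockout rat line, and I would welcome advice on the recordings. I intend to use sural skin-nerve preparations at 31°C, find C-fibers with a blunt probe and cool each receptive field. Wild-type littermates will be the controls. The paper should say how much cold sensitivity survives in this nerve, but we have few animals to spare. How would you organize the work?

My suspicion is that the probe will leave something out. In the saphenous nerve of TRPM8 knockout mice, it can miss mechanosensitive fibers that activate near 32°C, adapt quickly and fire about three times as many spikes as ordinary cold responders. Your species and nerve differ, so check on filaments you are already recording before spending rats on a second survey.

1. Hold the bath at 33–35°C and increase its flow. One hunch is that a bath like yours leaves these fibers adapted before the test. Another is that they are just scarce.
2. Split filaments until each has C-fiber activity and one to five mechanical fields, and set the gain on those. Carry out your probe survey.
3. On the same filaments, move a 1 cm³ ice cube slowly just above the corium, never touching it. Listen for immediate, brisk firing.
4. Ring each spot, confirm a single unit, cool it to about 7°C over 60 seconds and test it mechanically. More than three spikes counts as a response.
5. Compare spike count, peak rate, threshold and the share of spikes in seconds 16–60. In mice, that share is about a quarter for the adapting class and over half for ordinary responders.
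6. Cool every strong, adapting unit from both 34°C and 30°C, counterbalancing the order. If the cooler start abolishes the strong response, repeat any prevalence sample taken at that baseline.
7. Calculate percent responders from probe-found units only, noting that it may be low. List ice results as positive filaments per filament tested, with baseline and effort matched between genotypes.

If about 100 filaments yield nothing extra with ice, I would bet the probe is enough for mechanosensitive fibers at that temperature, and I would carry on with it. If extra fibers appear, make your first try both searches at 33–35°C in knockouts and littermates alike.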